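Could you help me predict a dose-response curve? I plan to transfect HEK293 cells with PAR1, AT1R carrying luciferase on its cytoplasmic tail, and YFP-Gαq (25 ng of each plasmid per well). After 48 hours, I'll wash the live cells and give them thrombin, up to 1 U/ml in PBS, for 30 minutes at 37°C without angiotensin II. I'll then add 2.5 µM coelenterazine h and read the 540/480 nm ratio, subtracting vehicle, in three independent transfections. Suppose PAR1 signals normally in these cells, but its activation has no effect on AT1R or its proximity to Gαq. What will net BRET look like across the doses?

You should get a flat line at about zero net BRET across all thrombin doses, with small positive and negative values from experimental scatter. There will be no meaningful EC50 or maximum to fit.

BRET reports how close, and how favourably oriented, YFP-Gαq is to the luciferase on AT1R. The raw 540/480 ratio will be above zero, because some luciferase light spills into the YFP channel and there may be resting association or random encounters in the membrane. Vehicle wells share that baseline, so subtraction removes it. Thrombin will activate PAR1, but PAR1 carries no donor, and on your assumption its signalling leaves the AT1R–Gαq relationship unchanged.

Since thrombin is a protease, one might wonder whether it could cut the reporters and lower the ratio at high doses. It would have to reach them first. Both the luciferase and YFP-Gαq are on the cytoplasmic side of the membrane, and thrombin added to intact cells for 30 minutes has no access to that compartment. At 1 U/ml, roughly 10 nM, it is also far too dilute to absorb an appreciable amount of the emitted light. Modest differences in cell number or brightness affect both channels together and largely cancel in the ratio.

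The wells given 1 U/ml should therefore read the same as vehicle, within error, in all three transfections.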